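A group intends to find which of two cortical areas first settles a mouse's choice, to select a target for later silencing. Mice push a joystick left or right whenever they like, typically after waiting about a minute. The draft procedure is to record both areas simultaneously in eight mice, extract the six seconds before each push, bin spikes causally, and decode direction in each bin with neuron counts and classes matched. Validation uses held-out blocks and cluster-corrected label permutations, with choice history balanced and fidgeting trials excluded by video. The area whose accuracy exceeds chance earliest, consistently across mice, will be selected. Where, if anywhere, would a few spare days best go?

During a minute of waiting, activity favouring left or right can arise in either area. It may grow into a push, fade away, reverse, or persist as a mild bias until another area settles the matter. These fates have different meanings for a silencing experiment.

Simultaneous recording captures all of them under the same conditions. Causal bins prevent later spikes from leaking backwards, matched counts remove a simple sampling advantage, and history balancing and video exclusion address previous choices and overt movement. Held-out blocks and corrected permutations then make it credible that any decoded information is real.

The loss occurs when only the six seconds before each push are extracted. Every retained stretch ends in action, while similar activity that faded earlier in the wait is discarded. If slow fluctuations merely tilt the eventual choice, sorting backwards from the push will reveal above-chance accuracy seconds ahead, even though nothing has yet been settled. An area carrying a weak, slow bias could reach 55% accuracy at four seconds and win, while an area that commits abruptly in the last 300 milliseconds would lose. Permutations cannot reject this bias, because the correlation is real, and it could recur in all eight mice.

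Separating bias from commitment requires following the activity forwards. A settled state should usually lead to the corresponding push and rarely reverse, whereas a bias should often appear and dissolve. The discarded waiting periods contain that comparison, so no additional animals are needed.

The spare days should go to building an analysis that runs each decoder through entire held-out waits, with thresholds fixed on training data, and counts how often a strong directional state ends in the matching push rather than fading or reversing. If one area consistently enters a reliable, rarely reversed state first, it becomes the silencing target. If early states often dissolve in both and reliability arrives together, the recordings do not establish an order, and both areas should go forward to silencing.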